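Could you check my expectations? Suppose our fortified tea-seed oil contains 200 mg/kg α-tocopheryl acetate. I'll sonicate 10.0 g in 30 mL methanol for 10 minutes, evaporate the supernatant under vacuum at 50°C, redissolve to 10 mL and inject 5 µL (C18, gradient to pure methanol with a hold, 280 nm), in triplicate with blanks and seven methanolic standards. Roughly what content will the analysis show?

Methanol and oil form two layers, so this extraction is a partition. Sonication speeds the approach to equilibrium but cannot shift it. Tocopheryl acetate is very lipophilic, and with its hydroxyl capped it favours oil more than free tocopherol does. Could it also degrade? That ester should easily survive ten minutes of sonication and evaporation at 50°C, so what stays in the oil is my real concern.

You have about 11 mL of oil against 30 mL of methanol. Recovering 90% would need a methanol-to-oil partition coefficient above 3, whereas my rough guess is 0.1–0.3, which extracts only about 20–45%. Complete recovery would give 2 mg in 10 mL, or 200 µg/mL. Methanolic standards won't correct the shortfall, and your triplicates could agree closely while all being low.

So I'd expect well under 200 mg/kg, very roughly 40–90, with a spiked-oil recovery needed to fix the figure. To get the true content, calibrate with spiked oil taken through the whole procedure, or dilute the oil in isopropanol and add a strong column wash.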